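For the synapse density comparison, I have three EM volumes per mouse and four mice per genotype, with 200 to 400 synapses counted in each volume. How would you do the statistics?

I'd calculate one density per mouse and compare genotypes with Welch's t-test, with n = 4 per group. The mouse is the independent unit, so treating twelve volumes as replicates would overstate your evidence.

- Divide each mouse's total count by its total analysed volume. Use consistent edge rules and exclusions for cell bodies and vessels, ideally blind to genotype.
- Report the difference with its 95% confidence interval, or analyse log densities to get a ratio.
- Plot all eight mouse values, with individual volumes as faint points behind them.

If the volumes come from different layers or you need covariates, use a negative binomial mixed model with genotype and layer as fixed effects, mouse as a random effect and log volume as an offset. Its default p-values can be optimistic with eight animals, so use a parametric bootstrap. I'd skip Mann-Whitney, which only reaches two-sided significance here if the groups don't overlap at all.

Four mice per group gives 80% power only for differences of about 2.4 between-mouse standard deviations, so a nonsignificant result won't establish equivalence. Your counting error is already around 3 to 4% per mouse, so extra effort is best spent on more animals.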